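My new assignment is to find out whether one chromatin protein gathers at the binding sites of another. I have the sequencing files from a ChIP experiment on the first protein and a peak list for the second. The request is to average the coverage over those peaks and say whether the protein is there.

A two- or threefold hump could already exist in the starting chromatin, even with flat IgG and control traces. I therefore need matched input at both the peaks and comparable unbound positions. I'll divide summed ChIP by summed input for each set and compare the four counts by Fisher's exact test. Similar ratios mean no detectable enrichment. An excess remains provisional, particularly at active promoters or heavily transcribed genes. I would first exclude an input trough, then see whether the signal vanishes with the same antibody in knockout cells.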